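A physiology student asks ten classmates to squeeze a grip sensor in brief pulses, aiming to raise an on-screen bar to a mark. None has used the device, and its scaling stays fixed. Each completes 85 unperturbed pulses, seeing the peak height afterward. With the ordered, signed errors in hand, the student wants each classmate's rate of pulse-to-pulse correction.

Question 1: Why not analyze all 85 pulses?

Answer: Large early errors reflect learning the scaling. They dominate the regression, making the rate depend on the initial guess.

Question 2: Which pulses belong in the analysis?

Answer: For each classmate, calculate the robust mean error of the last 10, 11, and so on through 85 pulses. Choose the set whose mean has the narrowest 95% confidence interval, and verify that its errors hover steadily around zero.

Question 3: How is the rate then obtained?

Answer: Robustly fit e[t+1] − e[t] = b0 + b1·e[t] to those errors and report −b1.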